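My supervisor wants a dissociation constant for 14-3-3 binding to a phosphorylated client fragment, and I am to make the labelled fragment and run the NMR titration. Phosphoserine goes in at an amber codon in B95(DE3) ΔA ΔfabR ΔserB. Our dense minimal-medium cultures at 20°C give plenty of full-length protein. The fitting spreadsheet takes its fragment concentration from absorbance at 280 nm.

The fit assumes every fragment carries phosphate. With release factor 1 absent, our dense, cool cultures could leave up to 90% misread, and absorbance would count those molecules too, distorting the affinity. I'll seed complete labelled medium at 1:100, induce at OD600 0.6–0.8 and stay at 37°C, approaching 25°C only for solubility. Since sites may behave differently, an unlabelled pilot comes first. Before fitting, I'll confirm the mass and multiply total concentration by the Phos-tag fraction, shifted/(shifted + unshifted), trying ion exchange if unmodified fragment obscures the peaks.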